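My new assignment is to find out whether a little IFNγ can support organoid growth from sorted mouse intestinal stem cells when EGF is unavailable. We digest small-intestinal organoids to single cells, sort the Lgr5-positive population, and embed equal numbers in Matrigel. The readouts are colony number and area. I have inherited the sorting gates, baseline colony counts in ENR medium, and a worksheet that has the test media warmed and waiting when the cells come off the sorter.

The usual approach is to plate straight into test medium, and its flaw is that it mixes surviving dissociation with growing afterward. Mechanically broken organoids establish less well when given even 0.25 ng/mL IFNγ at once, though they tolerate it after 90 minutes. If sorted cells share that vulnerability, early losses could hide the support I am looking for. A vehicle control would miss the interaction.

So the cells must recover without IFNγ first. The 90-minute figure comes from limited work on fragments, and I have to find the interval for single cells myself.

I will start with a pilot from one sorted pool, logging the dissociation time. Each 30 µL dome will get 500 µL of our normal plating medium. IFNγ at 0.25 ng/mL or vehicle will begin immediately, at 90 minutes, at 24 hours or at 48 hours. Establishment will be viable organoids divided by cells seeded. I will choose a delay where the cytokine causes no loss, extending the wait or lowering the dose if necessary.

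For the real experiment, all wells will recover for that period with EGF present, and I will take a baseline count. Then I will switch to medium lacking EGF and containing an EGF-neutralizing antibody, with either IFNγ or vehicle. Complete ENR wells will serve as a reference, though IFNγ may have no visible effect on counts there.

I will renew the media after two days and restore plain ENR after four. IFNγ drives proliferation at first, but five days can run down the stem cell pool, and even four is unproven for these cultures.

With a 24-hour recovery, I will measure area and number on day 6, passage at a common ratio on day 7, and count on day 10. A longer recovery shifts those dates accordingly. Larger organoids, together with a treated-to-vehicle count ratio above one after passage, would indicate growth support.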